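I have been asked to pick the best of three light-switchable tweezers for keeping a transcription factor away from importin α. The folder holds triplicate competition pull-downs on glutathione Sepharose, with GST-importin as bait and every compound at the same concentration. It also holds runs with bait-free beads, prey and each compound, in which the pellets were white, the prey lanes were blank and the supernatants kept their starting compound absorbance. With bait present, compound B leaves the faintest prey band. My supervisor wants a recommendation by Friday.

My first question is whether these bands report competition at all. Tweezers of this sort can stick to glutathione Sepharose, which may drain compound from solution or tether prey to the resin. A good inhibitor then looks inactive. If that were happening, I would preincubate a fluorescent peptide with each compound, titrate importin and compare apparent KD shifts by anisotropy.

The bait-free runs settle it, though. All three compounds stayed in solution, none coloured the resin, and none held prey there. I can read the pull-downs in the ordinary way, and I have no reason to order a peptide.

I will quantify unsaturated images, subtract background and divide each prey band by the bait band in its lane. Dividing that value by the one for the solvent lane on the same gel gives the fraction of binding left. I will plot all three replicates. If B stays lowest by more than the scatter, I will recommend it as the best inhibitor at this concentration. Otherwise I will report a tie.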